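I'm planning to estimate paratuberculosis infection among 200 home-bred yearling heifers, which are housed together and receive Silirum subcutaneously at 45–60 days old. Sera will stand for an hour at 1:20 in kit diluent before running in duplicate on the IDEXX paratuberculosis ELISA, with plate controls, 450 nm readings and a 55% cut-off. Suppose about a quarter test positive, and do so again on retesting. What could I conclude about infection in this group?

The IDEXX ELISA detects antibodies to Mycobacterium avium subsp. paratuberculosis (MAP). The hour in diluent absorbs out antibodies that cross-react with environmental mycobacteria, but it leaves those against MAP itself. Silirum is killed whole MAP in an oil adjuvant, so it induces the very antibodies that the kit measures, and these can persist for many months or longer. Your heifers will be only about ten months past vaccination.

You could therefore conclude that about a quarter are seropositive, but you could not estimate how many are infected. Vaccination alone could account for all 50 or so positives. Naturally infected cattle seldom seroconvert before about two years of age, which makes the vaccine the likeliest source of most of the signal, and also means that the negatives cannot be called uninfected. Duplicates, plate controls and retesting show that the measurement is repeatable, but vaccine antibody will be just as repeatable as antibody from infection.

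To look for infection, use faecal PCR or culture, neither of which the killed, injected vaccine will turn positive. Yearlings often shed little or nothing, so this will miss many infections, and a weak positive in shared housing may reflect swallowed organisms passing through. Resample positives, and test the cohort again at two to three years old. Meanwhile, faecal or environmental samples from the adult herd will help you judge their exposure. I would not cull any heifer on these ELISA results.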